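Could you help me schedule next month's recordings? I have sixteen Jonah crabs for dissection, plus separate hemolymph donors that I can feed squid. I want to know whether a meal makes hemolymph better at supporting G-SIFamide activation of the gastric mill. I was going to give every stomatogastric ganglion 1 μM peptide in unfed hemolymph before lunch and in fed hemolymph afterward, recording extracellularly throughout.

Randomize eight ganglia to each donor state instead. Your morning treatment would leave the gastric mill circuit largely unresponsive all afternoon, making fed hemolymph look weak. Even six hours of washing cannot be trusted, and a normal pyloric response offers no reassurance because it survives this desensitization.

Bleed donors one hour after the squid or after at least 24 hours without food. Surround each desheathed ganglion with a 300–500 μL petroleum jelly well, exchanging the contents three times per solution change.

1. Cut descending inputs and wait 30 minutes.
2. Give saline, then 1 μM peptide in saline, for 15 minutes each. This dose in saline causes no detectable desensitization.
3. Superfuse saline for 60–90 minutes.
4. Apply fresh, chilled hemolymph for 15 minutes.
5. Replace it with the same hemolymph containing freshly added 1 μM peptide for 15 minutes, once only.

After the first minute, score four 200-second segments. Recognize the rhythm by inferior cardiac bursts lasting a second or more, with pyloric interruptions and coordinated gastric firing, even without tidy alternation. Compare groups using one rhythmic fraction per ganglion.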